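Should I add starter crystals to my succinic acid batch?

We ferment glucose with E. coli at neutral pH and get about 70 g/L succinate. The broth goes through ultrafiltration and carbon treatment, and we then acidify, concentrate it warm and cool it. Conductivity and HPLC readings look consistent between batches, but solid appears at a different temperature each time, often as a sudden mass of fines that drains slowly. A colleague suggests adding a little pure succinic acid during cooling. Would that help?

Best answer: Yes, seed it. Seeding can backfire when a product such as feruloyltyramine precipitates among live cells and the whole broth must then drain through a coarse filter. Your ultrafiltration removes the cells before any crystals form, so normal crystallization practice applies.

Find the saturation temperature of your concentrate, cool a few degrees below it, and add about 1% of the expected crystal mass. Hold for half an hour with gentle stirring, check that the seeds persist, and cool slowly. Then filter and wash with a little cold water.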